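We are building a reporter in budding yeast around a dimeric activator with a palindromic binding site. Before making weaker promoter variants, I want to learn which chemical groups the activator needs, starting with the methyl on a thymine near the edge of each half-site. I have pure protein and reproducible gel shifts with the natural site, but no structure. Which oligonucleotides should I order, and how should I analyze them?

Most people would order a uracil version and dismiss the methyl if the Kd stayed put. However, removing the methyl may let the protein distort the DNA and make up the energy elsewhere. Your best protection is to test the methyl on cytosine too, and to examine the complexes themselves.

1. Order four duplexes of about 60 base pairs, with T:A, U:A, C:G or 5-methyl-C:G at the target. Leave the second half-site untouched as an internal control.

2. Determine every Kd in replicate, regardless of how uracil behaves. If weak complexes fall apart in the gel, compete unlabeled variants against the labeled natural site.

3. Calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], and compare each with your error. RT is 0.59 kcal/mol at 25 °C, so a fivefold ratio is worth about 1 kcal/mol.

4. Label one end of one strand of the thymine, uracil and methylcytosine duplexes. Digest each with DNase I, both alone and with saturating activator. Read the free lanes first to see what the substitution itself does. Differences arising only with protein indicate a changed complex, even when gel-shift mobilities match. Confirm occupancy from protection of the untouched half-site.

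5. Read the two kinds of data together. If methylating cytosine restores binding and the footprint is normal, recognition is supported even when uracil costs nothing. If the uracil footprint is abnormal, its Kd cannot tell you the methyl's native worth. If neither pair differs, binding stays specific and footprints agree, an important contact is unlikely. If neither cytosine duplex binds specifically, the failed rescue settles nothing, since the swap changes other groups too.

Compensation is an inference from sparse evidence, which is why you should check your own protein. DNase I can also miss rearrangements, and methyls affect DNA shape, so even a clear rescue does not prove that the activator touches the methyl.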